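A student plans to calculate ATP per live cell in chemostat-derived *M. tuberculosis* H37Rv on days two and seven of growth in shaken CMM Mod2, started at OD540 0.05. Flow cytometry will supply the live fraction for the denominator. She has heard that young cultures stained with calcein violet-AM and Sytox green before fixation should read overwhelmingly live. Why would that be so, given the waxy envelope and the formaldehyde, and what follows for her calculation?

**1. Why does the young culture read so cleanly?**

Such cultures read about 90–95% calcein-only. Esterases turn calcein-AM into a trapped fluorescent product, and intact membranes exclude Sytox. The likely reason the envelope and fixative interfere so little is that the dye loads readily and both stains are preserved. The gating works whatever the explanation.

**2. What changes by day seven?**

After about four days the calcein-only fraction falls, mainly because cells become double-positive. This starts while colony counts are still rising. Treating all those cells as dead would shrink her denominator and inflate ATP per live cell.

**3. How should she obtain the denominator?**

She should stain for an hour at 37°C in darkness, then pellet and fix. Unstained cells set the calcein threshold, stained young untreated cells set the live gate's Sytox boundary, and stained heat-killed cells define the dead gate. A day-two reading far below 90% calls for examining gates, culture age, dye freshness and clumping before dividing. She should report day two per calcein-only cell, and plate both days to compare ATP per colony-forming unit.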